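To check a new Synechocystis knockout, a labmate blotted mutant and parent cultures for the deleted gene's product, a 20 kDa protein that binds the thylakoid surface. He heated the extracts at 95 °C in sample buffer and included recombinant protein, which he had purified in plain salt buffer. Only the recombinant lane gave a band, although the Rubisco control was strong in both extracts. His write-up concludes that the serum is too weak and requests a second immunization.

The blot does not yet justify a new serum, because every sample was heated. Boiling in SDS can remove the signal of a membrane-associated protein even when it is compact and stays soluble without detergent. A band that was faint to begin with may vanish altogether. Rubisco says nothing about how the target tolerates heat, and a standard run only after boiling cannot separate heat loss from weak antibody binding.

He should repeat the experiment as follows, with the third step mattering most.

1. Sonicate fresh parent and knockout cells on ice with protease inhibitors. Unheated samples depend on this for both breakage and protection.
2. Add reducing Laemmli buffer to each extract and to the recombinant protein.
3. Divide each mixture. Hold one part at room temperature for 10–15 minutes and another at 95 °C for 5 minutes. A third at 37 °C for 10 minutes is optional. These are customary settings and have not been optimized.
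4. Without delay, run equal amounts on a single gel, then transfer and probe them together.
5. Identify the target by its presence in the parent and absence from the knockout. Position is unreliable, since unheated protein may migrate oddly.
6. Adopt the condition with the strongest specific signal. If that signal appears only without heat, his first result was a false negative. If boiling does equally well, he can retain it.

If the parent remains blank throughout, he should probe an unboiled membrane fraction and add known amounts of recombinant protein to unboiled extract to measure the detection limit. The write-up should then say "not detected," and the blot cannot count as confirmation of the knockout.

Evidence for heat loss in this class of protein is slight, and aggregation is only a plausible explanation. His protein may be unaffected, but one gel will tell him far sooner than another immunization.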